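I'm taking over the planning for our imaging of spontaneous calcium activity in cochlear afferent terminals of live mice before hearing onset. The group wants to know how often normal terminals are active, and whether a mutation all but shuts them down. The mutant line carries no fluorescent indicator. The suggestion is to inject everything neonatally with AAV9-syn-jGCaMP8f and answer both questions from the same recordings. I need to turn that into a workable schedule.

These two questions need different animals. The virus gives only about 10% of the detected transients that transgenic GCaMP6 gives. I shouldn't treat that percentage as exact, given that it spans different lines, but it rules out using injected controls as our normal baseline. For that I need Snap25-GCaMP6s, or floxed GCaMP6f with NeuroD1-Cre. Even then I'll be seeing an unknown portion of all events.

For the mutant, virus is a sensible start, since it can distinguish nearly silent otoferlin knockouts from controls. I'll give mutants and controls the same round-window injection at P1–P2, 1–2 μl at our highest titre, and image apical terminals at P7–P8 under isoflurane. Each recording must last at least five minutes. Before reading anything into a quiet mutant, I need to see terminal activity at close to half the inner hair cells in controls. If the groups look alike, I can't exclude a modest effect, because sensitivity at that level is untested.

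Someone will probably want rates from the injected pups too. The favourite explanation for their low counts is weak expression losing small events in noise, but it hasn't been pinned down. Filtering and the 200 ms minimum duration could be rejecting fast signals, or the injection or background could really reduce activity.

Before quoting such rates, I'd plot them against each terminal's baseline brightness and noise. I'd also image a few age-matched pups of each kind on identical settings, scoring them with the duration cutoff on and off. Agreement would justify that analysis only if the extra events were clearly above noise. A deficit limited to dim terminals would point towards stronger labelling, while one persisting in bright terminals would mean adding injection and strain controls.

I'll set up reporter matings now for the baseline, and inject the next mutant litter and its controls for the silencing question.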